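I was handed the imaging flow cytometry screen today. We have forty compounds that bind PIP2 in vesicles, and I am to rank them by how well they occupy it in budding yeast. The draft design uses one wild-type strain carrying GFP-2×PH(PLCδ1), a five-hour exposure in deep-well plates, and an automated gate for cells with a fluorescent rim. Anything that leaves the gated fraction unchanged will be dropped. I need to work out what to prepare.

First I need a screening strain with partly lowered PIP2. With a full supply, the reporter can remain at the rim through hours of exposure to an active binder, probably because it wins the competition for lipid. Collecting thousands of images will not change that, and I could discard useful compounds.

I will use galactose-inducible myristoylated p110α to convert some PIP2 to PIP3, with a kinase-dead partner strain. After growth in raffinose and five hours in 2% galactose, the active strain should have an intermediate rim-positive fraction. If it sits near either extreme, I will adjust induction before screening anything.

Each compound then needs four wells, covering both strains with vehicle or compound, in three independent runs. My score will be (vehicle minus treated) in the active strain, less (vehicle minus treated) in the dead one. Positive scorers go on to growth tests, where they should preferentially inhibit cells making the gentler soluble p110α.

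The precedent is only neomycin, and stronger binders may clear the rim unaided. My kinase-dead wells will show that. Hits will still need total PIP2 measurements to exclude depletion.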